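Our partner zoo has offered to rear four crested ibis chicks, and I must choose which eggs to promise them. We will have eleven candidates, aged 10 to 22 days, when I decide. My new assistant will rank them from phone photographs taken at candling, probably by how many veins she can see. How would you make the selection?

Have her start with the air-cell outline at the blunt end. In ibis photographs, a clean outline strongly indicates life, whereas vein counts penalize eggs outside roughly Days 13–20. The outline becomes sharp during Days 7–12, so haziness afterward favors death or infertility but does not condemn your youngest eggs. She should also note vessels for age and look for an evenly dark, well-defined shadow at the narrow end. Keep doubtful eggs incubating for another candling before any disposal. Promise the four whose sharp outlines and supporting signs hold over successive days.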